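Twist a bond in a simulated molecule, and the energy may plunge where it should climb. This can happen when a model's single-atom energies are set from the training average, making free atoms as stable as the molecule. The fitted interactions probably lack a deep binding well, yet ordinary test errors look slightly better.

Now take geneticists dating a population's expansion from DNA differences. Their model allows one expansion peak. Given two, it follows the larger and can still pass its fit test, so sites with one shared history get very different dates. Both models have something wrong built in, and both pass because their adjustable parts accommodate it.

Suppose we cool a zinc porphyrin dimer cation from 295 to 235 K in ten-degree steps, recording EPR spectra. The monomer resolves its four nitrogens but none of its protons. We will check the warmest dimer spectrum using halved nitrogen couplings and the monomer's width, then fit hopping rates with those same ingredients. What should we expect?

What have we built in? A width that hopping supposedly leaves alone. That is our single-atom energy, and the rate is our adjustable part. But the width contains proton couplings, and hopping narrows their contribution by up to √2. Theory therefore predicts poor fits or rates that are too high.

Your warm check may nevertheless look excellent, probably because the omitted narrowing cancels the omitted broadening from finite hopping. Like the geneticists' test, it certifies little. It shows neither negligible protons nor the fast limit.

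So record proton ENDOR at about 80 K on the dimer and a linker-bearing monomer. If they match, extract the largest isotropic couplings by simulation and exchange them along with nitrogen. At every temperature, refit the monomer's residual width with this model and negligible exchange, or you will count the protons twice. Only then fit the rate.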